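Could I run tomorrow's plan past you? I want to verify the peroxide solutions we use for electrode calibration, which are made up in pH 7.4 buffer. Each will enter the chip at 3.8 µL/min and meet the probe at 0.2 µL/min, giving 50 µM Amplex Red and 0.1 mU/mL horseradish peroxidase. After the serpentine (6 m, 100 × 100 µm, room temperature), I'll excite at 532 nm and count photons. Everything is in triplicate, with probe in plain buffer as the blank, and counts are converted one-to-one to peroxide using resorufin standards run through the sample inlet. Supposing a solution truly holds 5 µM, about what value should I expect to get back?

Your serpentine holds 60 µL, so at 4 µL/min the reaction gets 15 minutes. If tomorrow's number were wrong despite a clean blank, linear standards and tight triplicates, I would look at the conversion of peroxide to resorufin, because none of those checks tests it. The standards are already fluorescent, and a steady flow reproduces an incomplete reaction very precisely.

Could that conversion fall seriously short? Amplex Red is in tenfold excess, but 0.1 mU/mL peroxidase is a thousandth of the usual 0.1 U/mL. At a typical 200 to 300 pyrogallol units per milligram, that is roughly 0.4 ng/mL, or 10 pM enzyme. Peroxide reacts with it at around 10⁷ per molar per second, so even if the dye oxidation steps were instantaneous, peroxide would disappear at only about 10⁻⁴ per second. Over 900 seconds, that converts roughly 10%. Reaching 95% would take over thirty times as much enzyme or time, well beyond the uncertainty in this estimate. Slower dye turnover or enzyme adsorbing to the walls could reduce the yield further.

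Poor mixing could also escape your controls, but small molecules diffuse across 100 µm in tens of seconds, which is negligible here. The 5% dilution by the probe cancels because the standards enter through the same inlet.

For a true 5 µM solution, expect roughly 0.5 µM or less, plausibly just a few tenths of a micromolar. The exact value depends on your enzyme's activity, but a good solution would look badly degraded. Check whether mU was a slip for U, and use 0.1 U/mL after mixing, which means 2 U/mL in the probe stream. Then halve both flows to confirm that the signal has plateaued, and run a fresh peroxide standard diluted from stock checked at 240 nm. With those changes, you should recover close to 5 µM.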